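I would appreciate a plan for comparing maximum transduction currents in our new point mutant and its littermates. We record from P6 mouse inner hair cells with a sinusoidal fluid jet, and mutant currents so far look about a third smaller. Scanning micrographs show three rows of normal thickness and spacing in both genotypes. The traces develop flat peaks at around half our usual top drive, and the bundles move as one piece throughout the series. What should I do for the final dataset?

Your ordinary sinusoid is the right stimulus. It becomes misleading when extra, thickened or crowded rows make a bundle move poorly and come apart before all its channels are recruited. In that situation, one keeps the amplitude safe and compares bursts on either side of an excitatory step. Your mutants have three normal rows and saturate while still cohesive, so you have no need for that addition.

1. Match the groups for age and cochlear position, and use the same solutions and holding potential. Record blind to genotype if you can.
2. Keep the jet's tip size, distance and angle consistent, aiming along the bundle's axis of sensitivity.
3. Record a small reference response. Then give short bursts, such as five cycles at 50 Hz, at increasing amplitudes with a few seconds of rest between them.
4. Stop once the peaks are flat and another increment adds no current. Going further only risks injury.
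5. Average several sweeps at that level. Measure from the inhibitory phase, when the channels are shut, to the excitatory plateau. This peak-to-peak value is the cell's maximum.
6. Repeat the reference stimulus, and exclude sweeps taken after any lasting decline or visible damage. Apply the same limits on leak and series resistance to both genotypes.
7. Take one value per cell and compare genotypes with an analysis that accounts for cells coming from the same mouse. Give the difference with its confidence interval, and show current against drive so readers can see the saturation.

If the reduction holds up, report it as a smaller maximum transduction current in the mutant. These recordings alone will not tell you whether there are fewer working channels or less current through each one.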